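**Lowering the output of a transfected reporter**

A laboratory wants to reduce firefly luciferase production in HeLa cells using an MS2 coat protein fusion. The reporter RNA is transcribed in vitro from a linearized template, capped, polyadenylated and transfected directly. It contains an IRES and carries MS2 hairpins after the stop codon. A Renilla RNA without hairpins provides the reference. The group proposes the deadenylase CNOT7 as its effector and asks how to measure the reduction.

A protein held on an RNA in cells can repress it without using its own catalytic activity. This matters most when the target is circular. Researchers then tend to exclude deadenylation and decapping factors for want of a substrate, and so overlook CNOT7 and DCP1A, which can reduce a circle's output by roughly an order of magnitude.

The reporter here is a linear message with a cap and a poly(A) tail. Its IRES does not change that. No candidate has been excluded for lack of RNA ends, and the conventional choice of a deadenylase is sound. Tethered CNOT7 is a well-established repressor of such messages.

The group should therefore proceed as proposed. It should cotransfect the two reporters with either the CNOT7 fusion or a neutral coat protein fusion, and read both luciferases while the signals are still strong. Dividing the firefly/Renilla ratio with CNOT7 by the neutral ratio gives the fraction of output remaining. A steady Renilla signal and an unaffected hairpin-free firefly reporter show that the effect depends on tethering.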